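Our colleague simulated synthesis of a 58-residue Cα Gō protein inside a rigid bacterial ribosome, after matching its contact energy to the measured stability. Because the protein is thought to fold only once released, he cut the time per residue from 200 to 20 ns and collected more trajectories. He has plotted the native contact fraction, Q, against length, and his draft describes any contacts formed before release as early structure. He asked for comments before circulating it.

The draft needs a rate check before those contacts can be interpreted. Late folding does not make the growth schedule harmless, because the chain still has to travel along the tunnel as it lengthens. When additions outpace that travel, residues seem to crowd together and inflate Q. Extra trajectories would only narrow the error bars around a biased curve.

He should run 30 to 50 independent trajectories at 200 ns and compare mean Q, length by length and with uncertainties, against the 20 ns set. Agreement would justify the shortcut. If the 20 ns curve lies higher, he should set it aside and test 200 against 2,000 ns, adopting the shortest interval that reproduces its slower reference. His existing runs may also show how long escape takes after release, and a time far above 20 ns would be an early warning.

The effect has little evidence behind it and no established general size, so he cannot simply subtract a correction. Repeating both rates without the ribosome would help show whether confinement causes any excess.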